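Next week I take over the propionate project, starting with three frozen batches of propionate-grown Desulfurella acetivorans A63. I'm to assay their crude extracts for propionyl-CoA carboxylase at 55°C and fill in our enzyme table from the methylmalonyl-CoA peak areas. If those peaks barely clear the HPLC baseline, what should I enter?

I won't enter "absent." These extracts can yield labeled free methylmalonate from [¹³C]bicarbonate despite scant thioester, and my HPLC readout misses that acid. The evidence is slim, and hydrolysis and low activity both remain candidates.

First I'll test recovery of about 0.1 mM methylmalonyl-CoA at 55°C, omitting propionyl-CoA, with and without extract, quenching cold at 0, 1, 5 and 10 minutes. Should it mostly become succinyl-CoA or succinate, I'll track those. Should it hydrolyze, or sensitivity prove limiting, I'll try GC-MS for labeled methylmalonate before filling in the table.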